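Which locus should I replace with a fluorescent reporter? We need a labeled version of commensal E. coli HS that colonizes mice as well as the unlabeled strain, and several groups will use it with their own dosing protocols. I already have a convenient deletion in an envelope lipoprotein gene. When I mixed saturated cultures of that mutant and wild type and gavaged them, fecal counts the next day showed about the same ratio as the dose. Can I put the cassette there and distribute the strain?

Your choice depends on that locus being neutral, and so far you have tested neutrality only for stationary cells. Losing an envelope gene sometimes distorts growing cells while leaving resting ones apparently intact. A collaborator who doses from a mid-log flask could therefore find your strain tens of times less competitive. Multiplication in your mice does not rule this out, since the harshest exposure may come before division restarts.

Before cloning, repeat the competition with an exponential arm beside the stationary one.

Start with microscopy of both strains in both phases, in your dosing culture medium, because severity can vary with medium. Compare lengths, widths, and branches. Steady expression of the gene would tell you nothing reliable about these.

Next, obtain separate growth curves so that a lagging mutant is harvested at the right time. Mix exponential mutant with exponential wild type, and stationary with stationary, and check cell shape in the final mixtures. Wash and hold them identically. Equalize live cells by plating, as optical density can mislead when shape changes.

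For each mouse, divide the recovered mutant/wild-type ratio by the ratio plated from its own mixture. This is the competitive index, or CI. Compare log(CI) across arms. The size of the phase effect is the geometric mean stationary CI divided by the geometric mean exponential CI.

Finally, put the same mixtures through a broth competition to catch ordinary growth or handling penalties, and count survivors of a brief bile treatment in each phase to probe envelope weakness.

If both CIs sit close to one, the site is reasonable for that model and sampling time, pending validation of the finished reporter strain. If they diverge, report a defect that depends on inoculum phase and choose another site. Send collaborators each CI with its phase.

Support for this effect is slim and its mechanism is unproven, so your locus may well pass. You could skip the extra arm if everyone dosed only stationary cells.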